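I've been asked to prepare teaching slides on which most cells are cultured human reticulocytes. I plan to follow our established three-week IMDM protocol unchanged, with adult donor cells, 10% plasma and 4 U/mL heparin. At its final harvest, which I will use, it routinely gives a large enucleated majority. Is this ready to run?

Plasma might clot in the flasks, but the heparin takes care of that.

I am inheriting a base medium, and an unexamined base can quietly hold down a result. For unknown reasons, IMDM gives only about 20–30% enucleation on differentiation day 8, even with plasma. Human plasma-like medium with erythropoietin, holo-transferrin and 2% serum gives over half, and more cells.

That shortfall would matter if I were harvesting from a short protocol. It isn't a universal ceiling, though. Longer IMDM protocols can enucleate well, and ours already delivers what these slides require on the day I will collect. The plan is ready, so I'll keep the medium and schedule, and make cytospins at the usual harvest.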